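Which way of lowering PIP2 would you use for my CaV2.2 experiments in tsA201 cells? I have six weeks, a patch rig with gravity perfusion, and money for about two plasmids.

I'd use the zebrafish voltage-sensing phosphatase, Dr-VSP. It depletes PIP2 within about a second, needs no fast perfusion, and reverses, so each cell is its own control. Buy a fluorescently marked version and its inactive C302S mutant.

Hold at −80 mV and compare 10 ms steps to +10 mV before and after one second at +120 mV, allowing a minute between runs. Use 10 mM barium outside and 3 to 4 mM MgATP inside for resynthesis. The mutant reveals how much loss is ordinary inactivation. Choose β3 if you have it, since β2a reduces the inhibition considerably.

Pseudojanin with LYN11-FRB is better for sustained depletion, but works only once per coverslip. It may also reduce current before rapamycin. This varies between channels and labs, so check starting current density against phosphatase-dead Pseudojanin, which means a third plasmid. The M1 receptor suits questions about physiological modulation, though it also brings in other signals.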